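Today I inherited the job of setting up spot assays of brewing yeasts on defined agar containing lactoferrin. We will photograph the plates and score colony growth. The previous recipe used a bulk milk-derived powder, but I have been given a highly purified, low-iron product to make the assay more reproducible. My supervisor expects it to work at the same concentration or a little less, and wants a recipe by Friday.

Before pouring anything, I need to know how much of each product is intact. Extra empty iron sites will not necessarily make up for missing antifungal fragments. In broth, intact protein can remain some 16 times weaker than fragment-rich dairy material even after iron removal. That estimate has a narrow basis, and I will have to find the gap on agar myself.

My first job is a gel with 2 and 100 μg of each powder, backed by MALDI-TOF. The heavy lanes should expose fragments that a normal loading hides.

I also must avoid changing supplier and iron together. Each powder gets an untouched portion, one dialysed for a day in pH 3 citrate and a day in water, and one given two irons per protein as ferric nitrilotriacetate and then dialysed. After measuring iron and protein again, I will pour twofold series reaching about 1,024 μg/ml.

Comparing the stripped portions will show what the supplier change does. If iron cancels the bulk powder's activity, I still cannot credit binding capacity alone, because loaded lactoferrin also resists cleavage into peptides.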